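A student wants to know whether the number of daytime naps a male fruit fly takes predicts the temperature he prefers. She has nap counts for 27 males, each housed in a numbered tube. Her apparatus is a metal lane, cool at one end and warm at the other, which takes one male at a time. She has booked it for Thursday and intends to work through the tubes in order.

A hasty result would mistake time of day for individuality. Each reading combines the male's own preference, a daytime rise and noise. That rise accumulates over a session lasting N × (trial + handling). With one minute of handling, 27 twenty-minute trials span over nine hours. Yet solitary flies settle within about three minutes, so further waiting mainly lengthens the queue. Therefore, take one reading at each male's position at three minutes, without tracking: 27 × 4 = 108 minutes, all in mid-afternoon. This settling time is thinly documented; check it against 10- and 20-minute readings.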